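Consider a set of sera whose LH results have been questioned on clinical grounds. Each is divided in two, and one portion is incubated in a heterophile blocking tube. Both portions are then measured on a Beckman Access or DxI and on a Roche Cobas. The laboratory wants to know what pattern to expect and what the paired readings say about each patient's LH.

Blocking can add false signal to Beckman LH. Write the untreated reading as U = L + I, for hormone plus interference. Treatment removes an amount R and adds an artifact A, giving T = U − R + A. Hence T/U = 1 + (A − R)/U.

Expecting a corrected value assumes A is zero. It is usually small but sporadically huge, so ratios cluster near one, with a substantial minority around 2 to 40. Roche shows little such effect. Therefore, calculate T/U per serum on both platforms, and reject Beckman-only rises as probable artifacts.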